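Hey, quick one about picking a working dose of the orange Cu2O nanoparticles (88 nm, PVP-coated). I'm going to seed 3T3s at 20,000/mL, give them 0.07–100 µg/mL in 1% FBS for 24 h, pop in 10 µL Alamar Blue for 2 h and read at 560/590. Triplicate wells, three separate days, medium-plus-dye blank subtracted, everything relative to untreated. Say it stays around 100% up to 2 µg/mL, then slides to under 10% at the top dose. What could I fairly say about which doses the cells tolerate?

Alamar Blue measures how much resazurin the cells reduce to fluorescent resorufin, so the signal reflects cell number and metabolic activity together. Orange particles can absorb or scatter some of that light, and your medium-plus-dye blank won't account for it, so it's worth thinking about how large that effect could be.

At 2 µg/mL, across a few millimetres of medium, there is too little material to change the reading appreciably. The flat response across the low doses fits that, since interference would otherwise have to cancel toxicity neatly at each concentration. At 100 µg/mL, the particles could dim the signal somewhat, but optics alone are very unlikely to remove over 90% of it. That dose is also roughly 1.4 mM total copper, with little serum to bind what dissolves, so severe toxicity is just what you'd expect. Some dimming could shift the exact percentages at the high end, but it wouldn't change your choice of working dose.

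So you can fairly say that 3T3s tolerate up to about 2 µg/mL for 24 hours in 1% FBS, with no detectable loss of metabolic viability, and that viability falls dose-dependently above that, with severe toxicity at 100 µg/mL. I'd use 1 µg/mL for a little margin, or 2 µg/mL if you want the highest tolerated dose you tested, and keep the seeding density, serum and exposure time the same.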